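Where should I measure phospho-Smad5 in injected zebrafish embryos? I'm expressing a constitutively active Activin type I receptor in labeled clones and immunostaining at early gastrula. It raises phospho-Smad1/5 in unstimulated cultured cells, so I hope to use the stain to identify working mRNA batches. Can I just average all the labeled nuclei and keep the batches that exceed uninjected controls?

That rule could discard your best batches. Ventral cells already have strong BMP signaling, which uses type II receptors that Activin receptors also bind. Your construct may monopolize those partners. If its preferred substrate, Smad2, also limits direct Smad5 phosphorylation, a working construct will remove more signal than it supplies. A quiet culture would conceal this.

Treat each clone's intensity as residual BMP signal plus construct output. Measure ventral clones for loss and dorsal clones for gain, comparing each with the same position in controls. Unlabeled ventral nuclei help confirm that staining worked, and BMP receptor knockdown provides a benchmark for loss.

Then inject four groups: tracer only, your receptor, a shared type II receptor such as Acvr2b, and both receptors. Ventral recovery with both, beyond what the partner does alone, favors titration. It may exceed normal levels.

Treat this as a hypothesis in fish. Added partner could enhance your construct directly, and Activin-type signaling also induces the BMP antagonist Chordin. For routine batch checks, stain phospho-Smad2 instead.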